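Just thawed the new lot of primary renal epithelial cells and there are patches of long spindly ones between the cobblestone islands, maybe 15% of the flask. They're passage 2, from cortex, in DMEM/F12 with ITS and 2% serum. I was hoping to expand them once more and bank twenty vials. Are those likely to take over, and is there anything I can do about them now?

Yes, they could take over if they're fibroblasts, which is likely from cortex, so clean up the culture before banking.

1. Switch now to serum-free DMEM/F12 with ITS, 10 ng/mL EGF and 36 ng/mL hydrocortisone, and scrape off the obvious patches.
2. At about 80% confluence, apply 0.05% trypsin for one to two minutes under the microscope. Rinse away the spindly cells, which usually lift first, then harvest the islands.
3. Seed a spare well for pan-cytokeratin and CD90. Fibroblasts are cytokeratin-negative and usually CD90-positive, whereas stressed epithelium generally keeps its cytokeratin. Vimentin won't distinguish them.

Bank at passage 3 if contamination is below about 5%, even if that means fewer vials. Otherwise, use anti-fibroblast magnetic beads, or send the supplier photographs and request a replacement lot.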